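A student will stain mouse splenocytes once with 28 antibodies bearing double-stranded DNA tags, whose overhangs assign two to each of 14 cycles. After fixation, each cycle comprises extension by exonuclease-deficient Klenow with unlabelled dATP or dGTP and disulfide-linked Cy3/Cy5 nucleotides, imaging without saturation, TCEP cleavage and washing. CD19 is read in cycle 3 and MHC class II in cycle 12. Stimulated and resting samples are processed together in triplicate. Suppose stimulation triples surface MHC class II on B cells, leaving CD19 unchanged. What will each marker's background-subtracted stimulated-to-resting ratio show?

The signal begins with antibody bound to intact cells, so intracellular MHC class II is left out. With antibody in the usual excess, three times the surface protein captures about three times as many DNA tags, which fixation holds in place. Each tag then advances through its overhang, pausing wherever the required nucleotide is absent, until it accepts dye in its assigned cycle.

Some tags could stall, detach or slip out of phase, and more will have done so by cycle 12 than by cycle 3. An illustrative loss of 2% per cycle would leave roughly 80% and 96% of the respective signals. However, each marker is compared with itself in the same cycle, in samples processed together, so these fractions cancel.

Dye could also appear in the wrong cycle or survive TCEP cleavage and washing. This adds signal and would not cancel, but residual background would have to reach a quarter of the resting MHC class II signal to reduce a ratio of 3 to 2.6. That is unlikely with efficient cleavage and such an abundant antigen. Unsaturated imaging preserves the proportionality.

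On B cells, the stimulated-to-resting ratio should therefore be about 3 for MHC class II and about 1 for CD19.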